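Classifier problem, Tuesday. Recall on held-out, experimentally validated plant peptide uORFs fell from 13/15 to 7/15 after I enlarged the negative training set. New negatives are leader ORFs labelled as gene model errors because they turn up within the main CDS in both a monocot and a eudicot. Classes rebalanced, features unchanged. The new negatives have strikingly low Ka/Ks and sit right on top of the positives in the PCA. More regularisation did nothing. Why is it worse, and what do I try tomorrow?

My best bet is that I've put real peptide uORFs into the negatives. A real regulator can be fused to the main CDS in about a quarter of homologous transcripts, even across distant lineages, because its gene also makes fused splice variants. Requiring just one monocot and one eudicot therefore catches the very families I want.

The other possibility is that the labels are right but my features can't separate the classes. Stray pieces of main CDS are under purifying selection too, so low Ka/Ks and the PCA overlap fit either explanation. In both cases I've taught the model that conservation counts against a candidate, which regularisation won't fix.

First thing tomorrow, I'll run the labelling rule on my training positives and search the new negatives against known conserved peptide uORF families. If known uORFs get flagged, the rule is at fault. Then I'll calculate fused / (fused + separate) for each new negative and training positive, requiring at least ten RefSeq transcripts that match both ORFs. Real uORFs should be mostly separate and clear model errors mostly fused. Inspecting about 20 against long reads or RNA-seq will show whether the stop codon really lies in the mature transcript.

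If the labels are bad, I'll start by keeping negatives above roughly 70% fused, returning those below 30% to the unlabelled pool and setting the middle aside. The 30% line is only a rough guide for plants, so I'll check that my training positives fall under it. Cases just below it could be regulators or protein fragments, so they get neither label until tested. If the labels hold up, I'll add transcript support for the stop and similarity to the N-termini of orthologous main proteins. Fusion fraction can't fairly be a feature if it also defines the labels.

I'll then compare the original, enlarged and cleaned sets using cross-validation grouped by family, at a matched false positive rate, since rebalancing can shift the threshold. The 15 held-out cases stay out of the tuning. If recall doesn't recover, I'll restore the old negatives and filter gene model errors in a separate step afterwards.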